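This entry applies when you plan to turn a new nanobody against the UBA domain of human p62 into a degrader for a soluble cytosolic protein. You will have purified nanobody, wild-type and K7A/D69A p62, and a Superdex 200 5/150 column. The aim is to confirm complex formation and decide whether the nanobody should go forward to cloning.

1. Incubate 12.5 µM p62 with 0–8 molar equivalents of nanobody for 2 h at 4 °C. One known UBA nanobody dismantles oligomers despite binding far from their PB1 contacts, so check yours.
2. Inject 10 µL at 0.3 mL/min. Run nanobody alone and 50 µM assembly-defective mutant as references.
3. Examine every fraction on gels, excluding precipitation and proteolysis. Collecting only the void misses disrupted p62, which elutes later.
4. Advance binders that stay with p62 in the void. Otherwise, first try one preserving assembly and ubiquitin binding, because soluble cargo needs oligomerized p62.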